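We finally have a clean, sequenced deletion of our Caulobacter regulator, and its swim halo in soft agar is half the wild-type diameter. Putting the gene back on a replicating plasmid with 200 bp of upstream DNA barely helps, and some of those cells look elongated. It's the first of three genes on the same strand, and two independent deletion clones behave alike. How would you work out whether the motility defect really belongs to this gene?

I'd put a single copy back in the chromosome, ideally by restoring the gene at its native locus. My best bet is that the plasmid gives the wrong dose or timing, since many Caulobacter regulators disturb division when overexpressed, and elongated cells spread poorly in soft agar. Polarity on the downstream genes comes next, then an incomplete promoter. Two matching clones make a secondary mutation unlikely, unless they share a parent that carries it.

These tests separate the possibilities:

- Start by putting your plasmid and the empty vector into both wild type and mutant. If the gene makes wild type elongate or swim less, your failed rescue is uninformative.
- Integrate the gene at the xylose or vanillate locus, either with about 500 bp of upstream DNA or under the inducible promoter. For vanillate, try 0, 5, 50 and 500 µM. Rescue from a separate site is your strongest evidence, because it leaves any polar effect in place.
- Measure both downstream transcripts by RT-qPCR, and check that the deletion is in frame and spares the next gene's ribosome binding site. A drop suggests polarity, unless supplying the regulator elsewhere restores them.
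- If the regulator alone fails, supply the two downstream genes, and separately all three. Rescue by the pair means polarity, while needing all three suggests both contribute.

Native restoration rules out secondary mutations, but it also repairs polarity, so interpret it alongside the ectopic copy. If things remain ambiguous, make a point mutation in a conserved DNA-binding or phosphorylation residue, which leaves the operon intact.

For the assay, inoculate density-matched cultures into the same 0.3% PYE agar plate with wild type, and measure replicates after about three days at 30°C. Also run a growth curve and look at live cells from an exponential culture. A half-size halo can come from slow growth, fewer swarmer cells or poor chemotaxis, even when the flagellum works normally.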